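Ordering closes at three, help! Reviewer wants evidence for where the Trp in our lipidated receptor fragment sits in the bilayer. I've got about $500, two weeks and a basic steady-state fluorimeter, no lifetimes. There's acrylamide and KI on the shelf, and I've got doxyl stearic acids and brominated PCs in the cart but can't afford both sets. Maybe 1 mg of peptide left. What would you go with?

Get the brominated PCs, ideally the 6,7-, 9,10- and 11,12-dibromo set, plus POPC if you have none. If that exceeds the budget, drop the 9,10, and check they're in stock before paying. Their bromine depths are known from X-ray diffraction, and steady-state intensities are all you need. Doxyl stearates have less certain positions and partitioning, so I'd choose them only if the PCs can't arrive within a week. If you do use them and 16-doxyl quenches but 5-doxyl doesn't, report no depth and rely on the emission, acrylamide and binding checks below. A surface Trp on a lipid-anchored peptide can give that pattern, probably because the 16-doxyl group loops up to the interface.

While you wait, titrate 2 µM peptide with plain vesicles until the spectrum stops changing, often at 0.2 to 0.5 mM lipid. Excite at 295 nm, scan 310 to 450 nm and subtract matched vesicle blanks. Then compare acrylamide quenching from 0 to 0.2 M with and without vesicles, correcting for dilution and its absorbance. A blue shift plus strong protection is good evidence of burial. Skip the KI, since charge effects complicate it.

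For depth, make your usual vesicles with each brominated lipid replacing PC at 50 mol% of total lipid, plus an unbrominated control. Keep lipid concentrations matched, incorporate the peptide identically and run three independent preparations. Forty 0.5 mL samples at 2 µM use only 0.12 mg of a 3 kDa peptide, so you have room for repeats. Use low-binding tubes, because lost peptide looks just like quenching.

Plot fractional quenching against bromine distance from the bilayer centre, roughly 11, 8.3 and 6.5 Å respectively. Strongest quenching by 6,7 indicates a shallow Trp, while strongest quenching by 11,12 indicates a deep one. Add a parallax estimate only if the differences exceed your scatter, and call it an approximate average depth.

If none of them quenches, the Trp is probably in the headgroups or in water, and the emission and acrylamide data will help you tell which. Confirm by flotation or size exclusion that the peptide is bound, and you still have an answer for the reviewer.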